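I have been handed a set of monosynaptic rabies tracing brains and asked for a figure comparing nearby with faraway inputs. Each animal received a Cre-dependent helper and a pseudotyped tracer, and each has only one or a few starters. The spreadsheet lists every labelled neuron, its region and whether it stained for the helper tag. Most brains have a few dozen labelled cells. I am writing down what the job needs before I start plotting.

My first instinct is to call every tag-negative cell an input. But a trace of Cre-independent TVA can admit the tracer without giving a stainable tag, and neither split-ATG helpers nor good pseudotyping rules that out. It adds cells only near the injection, possibly as many as a starter really labels there.

So above all I need several no-Cre animals with matching batches, doses, coordinates and sampling. They must survive equally long, because labelling builds up. I cannot borrow another lab's number.

Once I have confirmed that their distant regions are empty, I will calculate (mean local count − mean control count)/mean distant count and bootstrap animals in both groups. I will skip logs, since the numerator could be negative.

Next I will subtract the highest control count from each brain's local count and see whether my conclusion holds. Brains left with nothing stay in, marked as locally indistinguishable from background.

The figure will show raw, control and corrected values. If I cannot get controls, I will call the raw ratio an upper estimate and make no claim of local dominance.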